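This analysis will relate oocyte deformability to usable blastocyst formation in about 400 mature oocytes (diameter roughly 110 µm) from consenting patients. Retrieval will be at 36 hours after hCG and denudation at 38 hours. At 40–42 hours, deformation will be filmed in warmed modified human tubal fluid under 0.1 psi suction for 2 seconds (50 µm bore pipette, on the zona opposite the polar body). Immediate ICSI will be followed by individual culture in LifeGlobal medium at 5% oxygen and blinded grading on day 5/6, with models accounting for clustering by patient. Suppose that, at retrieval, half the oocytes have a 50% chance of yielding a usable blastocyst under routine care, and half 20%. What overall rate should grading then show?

Under routine care, I would expect 200 oocytes at 50% to give 100 usable blastocysts and 200 at 20% to give 40, or 35% overall. What I need to know is whether anything in the measurement changes those chances.

My first concern is mechanical injury. A suction of 0.1 psi is about 690 Pa, which across a 50 µm bore gives roughly 1.4 µN. That acts for two seconds on the zona, an elastic coat that takes much of the load, and should draw it in by something like several to fifteen micrometres. The pipette is less than half the oocyte's diameter, so the cell will not be pulled through, and the spindle usually lies towards the polar body, away from the contact. Denudation and ICSI itself, which deeply indents the cell and breaks its membrane, are harsher. To lower 35% even to 30%, aspiration would have to ruin one in seven otherwise successful oocytes, which seems unlikely from such a brief, recoverable deformation.

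Then I consider what the oocyte sits in while being filmed. Modified human tubal fluid is HEPES-buffered, so it holds its pH in room air, and warming protects the cold-sensitive spindle. The glass pipette and microscope light are much the same as those encountered during injection, and no label is added. A minute or two of extra exposure should matter little.

I also wonder about ageing, but denudation at 38 hours and injection at 40 to 42 hours fall within ordinary practice, and ICSI follows immediately. Individual culture in LifeGlobal medium at 5% oxygen is likewise routine.

I therefore expect grading to show about 35% usable blastocysts per mature oocyte, or roughly 140 of 400. Sampling alone could move that by about five percentage points either way, and somewhat more with clustering by patient.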